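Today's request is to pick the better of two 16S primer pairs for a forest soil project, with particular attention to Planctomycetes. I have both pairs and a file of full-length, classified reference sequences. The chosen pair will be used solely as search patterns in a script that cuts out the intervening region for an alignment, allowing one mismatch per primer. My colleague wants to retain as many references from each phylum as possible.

I should count, for each phylum, the references that match both primers under the script's own cutoff, then take the pair that retains more.

I would distrust that ranking as a forecast of read abundance from soil PCR. Templates compete there, so a poorly covered phylum can even end up in excess, and I would need qPCR on the same extracts to find out. But these primers only serve as text searches. Nothing is amplified, and keeping one reference has no effect on another. Coverage is exactly what my colleague needs, so I will send that table.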